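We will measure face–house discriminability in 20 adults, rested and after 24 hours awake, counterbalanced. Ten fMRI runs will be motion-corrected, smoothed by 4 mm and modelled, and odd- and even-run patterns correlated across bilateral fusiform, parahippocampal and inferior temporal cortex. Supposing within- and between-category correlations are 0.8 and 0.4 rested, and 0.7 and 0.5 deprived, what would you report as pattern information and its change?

I start with what these correlations respond to, which is the reproducible shape of the BOLD response across voxels. Adding a constant to every voxel, or scaling the whole pattern, leaves them unchanged. If there were no category information, a face pattern would resemble the other half's house pattern as much as its face pattern. Both correlations could still be high, through shared visual responses and vasculature, but their difference would be about zero.

Could the difference come entirely from fusiform patches responding more to faces and parahippocampal patches responding more to houses? They probably supply much of it, and could supply nearly all. But opposing preferences in different places are themselves a spatial pattern that distinguishes the categories. That would undermine a claim about fine-grained coding or information outside those patches, whereas the question here is only discriminability across the whole region. Even a complete contribution from them would leave my answer unchanged.

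I also wonder whether sleepy participants simply give noisier data, through movement or lapses. Some extra noise is likely, but independent noise alone would shrink both correlations proportionally. Taking 0.8 down to 0.7 would take 0.4 to 0.35, leaving a difference of 0.35. Instead, the between-category correlation rises to 0.5, so the reproducible patterns have become more alike. That could reflect weaker selective responses or a stronger shared response, and either makes the categories less distinct on this measure.

I would report pattern information as the within-category minus the between-category correlation: 0.4 rested and 0.2 deprived, a decrease of 0.2, or 50% on this index. For inference I would Fisher-transform each participant's correlations and compare the differences in a paired test; the stated values give about 0.67 and 0.32. Face and house patterns remain distinguishable after 24 hours awake, but less so than when rested.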